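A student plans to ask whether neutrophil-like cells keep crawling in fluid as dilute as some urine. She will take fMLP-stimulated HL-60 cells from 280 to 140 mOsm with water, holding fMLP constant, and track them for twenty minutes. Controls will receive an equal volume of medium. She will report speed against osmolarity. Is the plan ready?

Flow from pipetting might disturb the cells, but the controls experience it too.

The design resembles those in which an imposed change stands in for an internal one, and these mislead when the system compensates. Stimulated HL-60 cells can preserve tether force and polarity at 140 mOsm, although both change at 70. Findings differ between laboratories, so anyone claiming increased tension should check it by pulling tethers.

This student makes no such claim. Osmolarity is itself her variable, and any buffering is part of the behaviour she wants to observe. A harsher shock would answer a different question. She should proceed with one volume of water and report speed at 140 mOsm against the control.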